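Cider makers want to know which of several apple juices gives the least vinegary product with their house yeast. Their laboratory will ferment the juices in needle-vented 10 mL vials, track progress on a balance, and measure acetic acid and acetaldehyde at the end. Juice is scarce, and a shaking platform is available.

Agitation helps oxygen dissolve, and oxygen alters yeast by-products, which probably explains why shaken replicates scatter more. So ferment 5 mL without agitation, the most repeatable setup tested in grape must.

Smaller fills aerate more readily. Shaking 5 mL generally reduces acetic acid, but shaking 3 mL lifts it and acetaldehyde far above wine values. These compounds carry little carbon, so average CO2 curves can still match larger shaken cultures.

Findings vary among labs, and cider needs its own check. Run six still and six shaken vials for several juices, comparing concentrations and standard deviation divided by mean.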